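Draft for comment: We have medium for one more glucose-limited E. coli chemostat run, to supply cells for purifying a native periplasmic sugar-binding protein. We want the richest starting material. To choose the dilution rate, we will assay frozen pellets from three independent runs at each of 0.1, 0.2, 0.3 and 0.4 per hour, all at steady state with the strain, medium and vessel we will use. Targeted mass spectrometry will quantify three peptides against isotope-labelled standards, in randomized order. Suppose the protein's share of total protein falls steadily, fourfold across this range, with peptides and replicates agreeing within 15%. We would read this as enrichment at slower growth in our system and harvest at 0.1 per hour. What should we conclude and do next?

The reported value is the amount of target peptide, measured against a labelled standard and divided by total pellet protein. For it to guide the harvest, the peptides must represent the protein, the pellets must represent the coming run, and a larger share must mean better starting material.

Uneven digestion, modification or interference could shift an individual peptide, but would hardly move three together through a steady fourfold trend. Labelled standards account for ionization differences, and randomization separates instrument drift from dilution rate. Agreement within 15% across independent runs leaves the effect far larger than the scatter.

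Periplasmic proteins can leak during handling, and peptides can come from unprocessed or damaged protein. Either would have to vary greatly and reproducibly with growth rate to reverse this ranking, and nothing stated suggests that. The direction also fits known E. coli physiology, in which glucose scarcity induces high-affinity sugar uptake systems.

A share can rise because other proteins decline, so the result does not establish faster synthesis. For purification, however, more target relative to contaminating protein is precisely the desired property. Maintenance demands may lower biomass somewhat at 0.1 per hour, but are very unlikely to cancel a fourfold enrichment. Faster dilution would deliver more culture per hour, yet the limiting resource is medium and the stated aim is richness.

Transfer to the final run is the remaining question. Prolonged glucose limitation can select regulatory mutants, but three independent runs at each rate already agree, using the same strain, medium and vessel. Abundance might peak below 0.1 per hour or between the lowest tested rates, so the true optimum is unknown. Choosing 0.1 requires no extrapolation, whereas chasing that optimum would stake the last medium on an untested condition.

The data support, with good confidence, the conclusion that this protein makes up a larger share of total protein at slower growth between 0.1 and 0.4 per hour in this system. The next step is to run the chemostat at 0.1 per hour, harvest at steady state as before, and purify.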